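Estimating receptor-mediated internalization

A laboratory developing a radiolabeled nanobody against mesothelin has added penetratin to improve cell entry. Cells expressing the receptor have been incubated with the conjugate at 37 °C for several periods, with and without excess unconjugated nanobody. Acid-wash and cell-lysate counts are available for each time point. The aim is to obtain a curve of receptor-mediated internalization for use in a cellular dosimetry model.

The customary treatment subtracts blocked from total counts at each time, which assumes that the blocker acts only at the receptor. Yet unconjugated nanobody can also reduce the binding of a penetratin conjugate to nominally receptor-negative cells. Any such reduction would enter the model as receptor-mediated dose. Because incomplete competition causes an opposing error, the uncorrected curve is neither an upper nor a lower limit.

1. At every time point, measure receptor-negative cells with and without blocker alongside the corresponding positive wells. This matters most, since unblocked negative cells alone cannot show how much background is displaceable. Use a knockout of the same line where possible, and match cell amount, reagent concentrations and incubation conditions.
2. Verify the system with labeled unconjugated nanobody. It should be almost wholly blockable on positive cells and scarcely bind negative ones.
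3. Strip surface activity with cold acid and count it separately from internalized activity. Normalize each to added activity and cell amount.
4. For each compartment and time, compute S = (P − Pb) − (N − Nb), where P and N denote positive and negative cells and b denotes blocker. The specific fraction is S/P. Propagate the uncertainty in all four terms.
5. Inspect Pb and Nb. Agreement supports the correction. A larger Pb suggests incomplete competition or unequal backgrounds, and calls for a blocker titration on both lines and an estimate marked as approximate.
6. Use the internalized values of S for the receptor-mediated curve. The remaining activity still contributes to total dose.

When N equals Nb, the formula reduces to the customary one. When negative cells are unavailable, the curve must be labeled "blockable uptake." Every new peptide or stereoisomer requires fresh controls.

Support for this procedure is limited, and it has not been independently validated. Trace receptor can mimic displaceable background, so the negative line's expression should be checked separately.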